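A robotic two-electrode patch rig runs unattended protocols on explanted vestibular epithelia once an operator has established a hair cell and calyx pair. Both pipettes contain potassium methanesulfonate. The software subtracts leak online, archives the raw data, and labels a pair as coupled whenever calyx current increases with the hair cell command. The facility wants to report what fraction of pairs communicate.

Consider what the software receives after a presynaptic seal gives way. An open tip of about 10 MΩ conducts 100 nS, so a 100 mV command changes its current by 10 nA. Positive-going steps drive K+ onto the calyx, evoking fast and slow inward currents that grow with the command. The pair is labeled coupled. Because the pipette current is nearly linear, leak subtraction erases the evidence.

A valid rule must therefore demand something that a resistor cannot supply. For every archived raw block, require membrane capacity transients during ±10 mV pulses near −100 mV, and voltage-dependent activation with tails during depolarization. Flag holding resistances below roughly 100 MΩ. Avoid sorting by maximum conductance, since real hair cells can reach 80 nS.

Add two supporting flags for the calyx: equal jumps at onset and offset, and an evoked time constant within about 10% of that from its own +10 mV pulse. Review borderline blocks by eye, as these thresholds are only guides. Pairs with no valid blocks belong in neither the numerator nor the denominator.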